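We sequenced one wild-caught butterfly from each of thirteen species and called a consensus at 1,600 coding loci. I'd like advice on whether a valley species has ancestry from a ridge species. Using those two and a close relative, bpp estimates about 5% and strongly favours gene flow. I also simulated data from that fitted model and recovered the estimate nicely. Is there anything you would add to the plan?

Consensus sequences like yours arise by collapsing an individual's two chromosome copies into one, which can create a mosaic of both. One sequence per species also says little about population sizes. These are suspected, though unproven, reasons why support for weak introgression can change with the species and other events included. Your simulation cannot expose anything its model omits.

Begin with all thirteen species on a fixed tree, using two random halves of the loci. Identify major exchanges elsewhere, including ancestral and sister ones. Add alternative triplets, and sets of about five containing the lineages involved. Most importantly, fit the intermediate and full sets both with and without those exchanges.

Compare each direction across runs using B ≈ ε/Posterior(φ<ε), with a uniform prior on the introgression probability φ and ε=0.01, then 0.001. Accept ridge ancestry only if B stays above 100, including with thirteen species. If runs disagree, report it as unresolved without picking a winner, inspect both butterflies' θ intervals, and seek phased sequences from more individuals, especially in the valley.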